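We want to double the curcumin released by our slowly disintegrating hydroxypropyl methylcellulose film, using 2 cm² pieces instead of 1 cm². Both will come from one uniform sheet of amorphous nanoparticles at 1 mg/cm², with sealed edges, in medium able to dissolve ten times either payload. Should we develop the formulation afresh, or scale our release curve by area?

Saturating the medium isn't a risk with that reserve. Asking for more of a poorly soluble drug does recall plant extracts that affect cells less at higher doses, possibly through precipitation. Your film can similarly release less mass when loaded more heavily, probably because drug precipitates inside, and then it needs a faster-disintegrating matrix.

That requires more drug in each portion of gel, however. Your larger piece is simply two smaller ones side by side, with the same local concentration and escape distance.

Scale by area and keep the formulation. Multiply the released mass at each time by two, leave the percentages unchanged, and run your normal replicates with standards covering the doubled amount.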